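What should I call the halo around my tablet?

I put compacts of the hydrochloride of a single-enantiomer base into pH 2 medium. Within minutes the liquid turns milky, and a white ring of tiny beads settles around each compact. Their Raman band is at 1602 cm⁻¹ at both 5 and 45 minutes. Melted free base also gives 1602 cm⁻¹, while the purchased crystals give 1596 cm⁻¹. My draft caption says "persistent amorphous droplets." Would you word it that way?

A crystal and a melt can have a Raman band in exactly the same place. Your offset counts against the purchased form, but leaves other polymorphs open. Beads can also stay spherical after crystallizing. Evidence for this is narrow, so check your own system.

Rerun the experiment, logging pH and sampling the compact surface, milky liquid and ring separately at, say, 2, 10, 20 and 45 minutes. Immediately image each wet sample by second harmonic generation, which detects enantiopure crystals but gives no bulk amorphous signal. Verify a sharp line at half the excitation wavelength, turn the polarization before trusting darkness, and use a Raman overlay to identify leftover hydrochloride. Polarized microscopy is an alternative if you lack the equipment.

Then compare complete spectra, including the C–H stretches, with salt, melt and an average of about five differently oriented crystals. Follow up differences with powder diffraction on replicates, bearing in mind that drying may change the form.

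"Amorphous" requires a full match and no detectable order. For now, write: "The band differs from the reference crystal, but the physical form is unresolved."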